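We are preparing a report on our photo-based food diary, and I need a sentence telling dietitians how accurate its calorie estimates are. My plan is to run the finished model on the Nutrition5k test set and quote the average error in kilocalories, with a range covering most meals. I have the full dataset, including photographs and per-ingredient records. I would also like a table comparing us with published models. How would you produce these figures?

Your sentence needs audited labels, while your comparison table needs the original ones.

Nutrition5k's calories are added up from ingredient records, and a few of those records give weights far beyond what is on the plate. Although they involve under 1% of test dishes, they raise the average calorie error, shift the bias toward undercounting and expand the 95% agreement range as much as tenfold. The range moves far more than the average because it depends on squared errors. Taken at face value, the labels would give dietitians much too poor an impression of the diary's precision.

First, make a working copy of the labels and review it without the model's output. Read through the extremes of calories, mass and the other nutrients for values no serving could have.

Second, go down to the ingredients, even where the dish mass looks reasonable. Flag unusual amounts and any list that fails to total the stated mass, since screening dish mass alone lets some corrupt calorie values through.

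Third, open the photograph of each flagged dish. Correct a grossly wrong weight when that independent evidence supports it, recalculate mass and all nutrients, and log the change. Disagreement with your model doesn't count as such evidence, because some meals are simply hard to estimate.

Fourth, subtract each version of the reference from the same calorie predictions. Average the absolute differences for the mean absolute error, and use the mean signed difference ± 1.96 standard deviations for the range.

These repairs leave other problems, such as unlisted ingredients, so describe the labels specifically as corrected for gross weight errors.

For the dietitians, write: "On Nutrition5k, after correction of gross weight errors in [number] test dishes, mean absolute error was [value] kcal, with 95% limits of agreement from [lower] to [upper] kcal." Give the uncorrected figures immediately afterward, and enter those in the table beside models scored on the original labels.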